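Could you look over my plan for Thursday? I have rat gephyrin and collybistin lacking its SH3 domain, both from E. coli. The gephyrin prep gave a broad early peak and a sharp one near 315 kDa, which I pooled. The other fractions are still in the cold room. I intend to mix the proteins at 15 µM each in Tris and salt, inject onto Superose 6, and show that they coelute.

Rescue those early fractions first. Your sharp peak contains trimers, which will probably elute separately from collybistin even with its SH3 domain removed. Assembly seems to need gephyrin's E domains to dimerize, and trimers suppress this.

Pool the higher oligomers near 1.2 MDa separately, then test each gephyrin pool with and without brain lipid. Dissolve dried Folch fraction I in buffer containing 1% dodecyl maltoside (DDM). Mix the proteins and any lipid at about 17 µM each, leave them on ice for 30 minutes, and centrifuge. Run Superose 6 in reducing Tris, pH 7.5, with 150 mM NaCl, adding 0.01% DDM for lipid samples.

Look for both proteins on a gel of the void fractions, apparently above 5 MDa. Higher oligomers should assemble unaided, trimers should need lipid, and higher oligomers with lipid should give the most. Run each protein alone with the same micelles, because lipid itself shifts collybistin. The evidence for this pattern is limited, so let your four mixtures confirm it before you scale up.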